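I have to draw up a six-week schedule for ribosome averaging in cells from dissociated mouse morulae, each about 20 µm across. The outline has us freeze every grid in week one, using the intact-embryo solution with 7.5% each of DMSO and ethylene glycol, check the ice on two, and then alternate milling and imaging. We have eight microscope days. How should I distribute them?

Freezing everything at once commits us to a dose chosen for an object four times as wide. The only checkpoint asks whether that dose is sufficient. Such a checkpoint will approve almost any generous amount, however much the surplus interferes with what we came to measure.

In this case the interference is reduced contrast between ribosomes and solvent. These small cells probably cool quickly enough to need far less, so I suspect we'd spend all eight days on particles that are unnecessarily hard to align. I don't know what that would cost in resolution, but no rearrangement of bookings could fix grids that are already frozen.

Week one should therefore go to finding the threshold. The nearest guide is the 35 µm blastomere of the 6/8-cell stage, which vitrifies reliably with 2.33% of each and incompletely with 1.75%. Smaller cells might manage with less, though that needs testing. I'll try 1.25%, 1.75%, 2.33% and 3.5% of each, with cells spread out and plunged within about ten minutes of starting dissociation. Two microscope days will cover inspecting the ice and comparing contrast at the same thickness and defocus. Bulk freezing moves to week two, and the other six days go to grids made at the lowest concentration that vitrifies consistently.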